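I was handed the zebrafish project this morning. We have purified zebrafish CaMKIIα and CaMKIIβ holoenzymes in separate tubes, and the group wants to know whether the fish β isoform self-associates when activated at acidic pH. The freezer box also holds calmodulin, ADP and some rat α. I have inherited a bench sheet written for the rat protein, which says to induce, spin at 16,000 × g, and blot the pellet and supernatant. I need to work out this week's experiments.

A pellet contains only what sediments fast enough to reach the bottom during the run. Induced α clusters do that at 16,000 × g, but β clusters mostly stay suspended, probably because they are smaller or looser. If I copy the sheet, I could call fish β negative with its clusters sitting in my supernatant. So my first job is to book the ultracentrifuge.

I will clear each stock at 100,000 × g for 45 min at 4 °C. Anything gentler could leave old aggregates to come down in the assay.

For induction, I need 0.5 µM kinase in low-salt buffer at pH 6.4, with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2, for 5 min at room temperature. My controls will be at pH 7.4 with EGTA and no calcium, calmodulin or ADP. The isoforms stay apart, since α can carry β down.

Then comes the step that decides the answer. I will spin equal volumes of induced and control samples at 100,000 × g for 30 min at 4 °C. Duplicates go at 16,000 × g, with rat α as the positive control. From pellet signal P and supernatant signal S, I will calculate P/(P + S) and record the induced fraction, the control fraction and their ratio.

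Won't free holoenzyme pellet too? Some will, but my controls measure that, whereas I cannot calculate my way back to clusters I never collected. If the controls mostly pellet, I will recheck the stock and shorten the run.

A rise at both forces would mean large clusters, and a rise only at the higher one would suggest smaller or less dense ones. I expect β to respond less than α either way. This force is a working choice that I cannot assume is best for fish protein, which is another reason to keep both spins.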